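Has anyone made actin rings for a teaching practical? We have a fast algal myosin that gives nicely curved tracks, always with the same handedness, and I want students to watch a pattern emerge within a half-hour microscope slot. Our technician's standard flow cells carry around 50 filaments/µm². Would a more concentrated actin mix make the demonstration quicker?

It would probably make it slower. Filling the cell lines filaments up into streams, and heavy loading seems to stop them peeling away into rings. Even at your current coverage, students could spend most of the slot waiting. Ask for about 15 filaments/µm² instead. Try 2.4 µM F-actin with a little fluorescent tracer, attach it without ATP, rinse, and let the students add ATP. A fast motor should give settled rings in around ten minutes. These figures may not transfer exactly to your myosin, so rehearse with a few dilutions.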